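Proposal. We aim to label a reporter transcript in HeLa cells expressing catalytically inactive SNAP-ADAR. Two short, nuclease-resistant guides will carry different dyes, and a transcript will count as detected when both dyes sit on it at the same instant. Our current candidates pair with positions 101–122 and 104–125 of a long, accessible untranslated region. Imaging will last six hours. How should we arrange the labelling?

Review. Degradation during imaging is a minor concern, given the nuclease-resistant chemistry. What catches my eye is that both reagents claim the same bases.

Such a conflict can disappear when each reagent leaves a permanent mark and moves on. This is probably why overlapping SNAP-ADAR editing guides can be co-transfected successfully: the edits accumulate even though the guides bind at different times.

Your enzyme is inactive, however, so nothing records a visit. Detection requires simultaneous occupancy, and the 19 shared bases cannot pair with both guides at once. Taking turns would give one colour at a time, and you would miss transcripts that are present.

The conventional answer, redesign, is right here. Keep one candidate and move the other along the accessible region until the footprints are fully separate, with room for the attached proteins. Then deliver the pair and image as planned.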